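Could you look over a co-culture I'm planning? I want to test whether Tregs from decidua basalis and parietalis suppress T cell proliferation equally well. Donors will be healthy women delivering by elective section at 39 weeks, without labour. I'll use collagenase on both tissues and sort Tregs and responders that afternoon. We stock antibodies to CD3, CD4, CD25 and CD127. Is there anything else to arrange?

First find out how many of your Tregs the sort would actually capture. Some Tregs from collagenase-treated human term decidua are CD127-positive, and a CD25-high CD127-low gate sends any over its cutoff to waste. Your assay would then test only the remainder, however pure they looked.

Order antibodies to CD26, FOXP3 and Helios. Experience varies among laboratories, so run a check on a portion of each tissue's digest. Apply your surface panel plus CD26, fix, and stain the two transcription factors. Keeping the CD25-high line in one place, draw CD127-low and CD26-low alternatives. For each, record purity, the percentage of gated cells with both factors, and recovery, the percentage of all CD4+ cells with both factors that fall inside it.

As a working layout, collect live CD25-high CD26-low CD4+ T cells as suppressors, with no CD127 restriction, and CD25-low/intermediate cells as responders. Expect around four in five of the suppressor fraction to be double-positive. CD26 gating isn't established as the better of the two, so begin with this layout and switch if your comparison favours CD127.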